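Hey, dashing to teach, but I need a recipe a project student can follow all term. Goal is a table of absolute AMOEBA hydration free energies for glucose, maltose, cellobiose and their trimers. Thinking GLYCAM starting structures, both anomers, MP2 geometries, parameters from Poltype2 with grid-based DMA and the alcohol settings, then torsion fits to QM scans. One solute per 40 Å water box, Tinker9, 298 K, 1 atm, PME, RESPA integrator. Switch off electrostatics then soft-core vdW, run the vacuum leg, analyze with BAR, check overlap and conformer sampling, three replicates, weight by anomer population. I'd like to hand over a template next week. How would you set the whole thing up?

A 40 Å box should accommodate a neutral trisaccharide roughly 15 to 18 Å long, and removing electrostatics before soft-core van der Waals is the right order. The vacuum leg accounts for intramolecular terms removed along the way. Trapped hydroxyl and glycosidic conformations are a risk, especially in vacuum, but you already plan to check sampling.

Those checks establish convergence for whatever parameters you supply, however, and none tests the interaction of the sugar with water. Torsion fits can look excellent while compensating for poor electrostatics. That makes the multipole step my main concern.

Which part of that step is borrowed from other molecules? The alcohol settings scale hydroxyl oxygen quadrupoles to 0.6 or 0.7 of their gas-phase values, an adjustment tuned on small alcohols. Glucose has five hydroxyls, your dimers eight and your trimers eleven, so even a modest error per group would distort both the absolute values and the size trend.

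Reasoning shows that the choice matters, but cannot say which setting is better. That is a finding from computational experiments, on limited evidence so far: scaling weakens sugar-water hydrogen bonds and leaves glucose several kcal/mol less negative than the usual reference, with a larger shift in longer chains. Unscaled quadrupoles come close, though glucose's low volatility makes that reference uncertain.

I would write the template with hydroxyl oxygen quadrupoles at full strength, comparing the final file with the unscaled values and undoing any automatic reduction. Before handover, run glucose with and without scaling against the reference of about −25.5 kcal/mol to confirm the difference in your setup. The rest can stay as planned for these dilute solutes.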